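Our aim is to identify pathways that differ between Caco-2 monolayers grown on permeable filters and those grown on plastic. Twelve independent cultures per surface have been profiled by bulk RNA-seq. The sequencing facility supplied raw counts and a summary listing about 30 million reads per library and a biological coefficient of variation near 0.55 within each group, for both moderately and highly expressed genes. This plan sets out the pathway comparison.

A hasty analysis might abandon sample permutation simply because these are cell-line cultures, then overstate significance by permuting gene sets, which ignores gene correlation. That switch is warranted when low dispersion makes signal-to-noise scores climb with read count, allowing a few abundant genes to create false enrichment. Here dispersion, the square of the biological coefficient of variation, is about 0.3, comfortably above that range. We will run conventional gene-set enrichment analysis on normalized counts, with signal-to-noise ranking and 1,000 permutations of the growth-surface labels.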